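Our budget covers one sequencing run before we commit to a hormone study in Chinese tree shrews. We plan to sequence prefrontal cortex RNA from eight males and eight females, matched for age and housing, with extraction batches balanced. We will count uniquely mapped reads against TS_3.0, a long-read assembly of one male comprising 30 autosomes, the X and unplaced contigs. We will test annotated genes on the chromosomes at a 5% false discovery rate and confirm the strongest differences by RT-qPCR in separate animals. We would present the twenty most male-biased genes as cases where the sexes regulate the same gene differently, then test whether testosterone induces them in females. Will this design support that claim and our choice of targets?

Sex differences in cortex are mostly small, often under 1.3-fold. With eight animals per sex and perhaps 20% variation between individuals, the standard error of a difference is about 10%, so few real effects will survive testing some 15,000 genes. Even a handful of large artefacts could therefore lead the ranking.

Chance alone worries me little, since a 5% false discovery rate implies about one false call in twenty, provided twenty pass. Age, housing and extraction are balanced, so they should add noise without favouring males.

The reference matters more. It comes from a male but has no Y chromosome, while male brains express Y genes whose X partners often share around 90% of their coding sequence. Conserved stretches will differ by only a few bases per read. If the Y copy is missing, those reads can map uniquely to the X partner or an autosomal relative. Unplaced contigs would protect only the Y genes they happen to contain.

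Suppose a Y gene yields 1,000 reads and a fifth are misassigned. An X partner with 1,000 reads gains an apparent 1.2-fold male bias, comparable to real effects. A nearly silent relative with ten reads gains about twentyfold. Any Y fragment misassembled into a chromosome would look entirely male-specific. With perhaps five to ten Y genes expressed, several top places could be affected.

RT-qPCR would not reliably expose this, because the new males also carry a Y and primers may amplify both copies. Testosterone could never induce that Y transcript in females.

I am fairly confident that the design cannot support the claim as it stands, because the leading hits risk reflecting a different gene that only males possess. Keep the sequencing run, but assemble male-only transcripts from it, add those of Y origin to the reference, and remap before ranking. Then check each target's copy-specific primers on male and female genomic DNA, advancing only targets present in both sexes.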